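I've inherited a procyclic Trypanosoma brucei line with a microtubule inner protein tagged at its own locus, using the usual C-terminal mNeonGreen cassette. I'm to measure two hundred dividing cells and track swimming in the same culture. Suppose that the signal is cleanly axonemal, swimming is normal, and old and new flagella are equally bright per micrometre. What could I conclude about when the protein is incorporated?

Every one of those observations would come from a single altered version of the molecule, and neither reassuring control tests timing. If an alteration shifts when something happens, it shifts it throughout the sample, and repetition only makes the wrong answer more precise.

My cassette displaces the 3′ untranslated region (UTR), a common site of regulation in trypanosomes, and attaches a domain that could upset contacts that postpone incorporation. A protein normally added to finished flagella might then enter growing ones, and I would date it too early. Normal swimming is little comfort, since most microtubule inner proteins can be deleted singly without slowing the cell.

A C-terminal tag can abolish old-flagellum enrichment and still give good axonemal localisation. The evidence is qualitative, from two proteins in one complex, with no tested mechanism, so I can't put odds on it here. I could write only that the fusion can enter growing axonemes, and that later addition of the native protein isn't excluded. To say more, I need an N-terminal mNeonGreen line with the native 3′ UTR intact, measured the same way. Equal brightness there too would support addition during assembly. A brighter old flagellum would suggest that my first line hides late addition, which I'd check with an antibody in untagged cells.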